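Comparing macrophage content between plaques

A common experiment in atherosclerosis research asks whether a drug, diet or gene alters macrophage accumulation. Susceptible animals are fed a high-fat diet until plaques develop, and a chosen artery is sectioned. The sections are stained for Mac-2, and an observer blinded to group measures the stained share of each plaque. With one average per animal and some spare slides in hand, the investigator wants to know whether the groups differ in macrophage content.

Mac-2 alone cannot settle this question. The antigen, galectin-3, is present on only some plaque macrophages. Expect it to miss a minority in earlier lesions and possibly most in advanced ones. Statins and cholesterol withdrawal raise the labelled share, so advanced, untreated plaques tend to be undercounted most. A real benefit can vanish or appear reversed, however precise and well blinded the measurement.

1. Measure total macrophage content with CD68, or with RAM11 in rabbits. Base the main conclusion on this result.
2. Co-stain for galectin-3 with a nuclear counterstain, or use adjacent sections. Count cells throughout the plaque in three to five sections per animal.
3. For each animal, calculate f as double-positive cells divided by all CD68-positive cells. Report it separately as a description of phenotype.
4. Compare f between groups. The treated-to-control macrophage ratio is approximately the Mac-2 ratio × f(control)/f(treated). If f were to rise from 0.3 to 0.6, equal staining would imply half as many macrophages. Because areas and counts differ, use this only as a check on the CD68 result, and always use your own values of f.
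5. Look for overlap between CD68 and smooth muscle actin, since smooth muscle cells can acquire CD68. They can also lose actin, so proving their origin requires lineage tracing.
6. Measure collagen, smooth muscle and necrotic core before drawing conclusions about stability.

Until the spare slides are stained, report "Mac-2-positive area" and state that total macrophage content is undetermined. Mac-2 may serve as a proxy once you have shown that f is high and similar across groups, which is likelier in early lesions.

Evidence on the size of the bias is limited. It may vary with antibody, threshold and arterial site, so measure it in your own material, and do not assume it applies to other tissues.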